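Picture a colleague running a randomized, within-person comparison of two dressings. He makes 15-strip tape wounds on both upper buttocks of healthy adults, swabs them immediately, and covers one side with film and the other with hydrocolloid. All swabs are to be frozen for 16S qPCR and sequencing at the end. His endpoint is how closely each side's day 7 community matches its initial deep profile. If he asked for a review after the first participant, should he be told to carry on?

He should revise the sampling first. Randomization balances the dressings, but it cannot rescue a missing reference. Wounding this skin with about 15 strips can leave no bacterial DNA that a swab and qPCR can detect, because most of the recoverable material leaves with the outer layers. His endpoint could then measure similarity to background contamination, and he would discover that only after everyone had finished.

The cutoff is not firmly established, and labs see different outcomes. He should therefore assay separate 0, 5, 10, 15 and 30-strip patches from three to five people now, against swab, tape and extraction blanks.

If signal holds at 10 and fails at 15, he can retain his wounds and add dedicated reference patches at 0, 5 and 10 strips. Otherwise, he should try the deepest reliable count as the reference and adapt the wounds accordingly. Each wound should stay unswabbed until its follow-up.

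He should pause enrollment for this check, then score both dressings against each participant's own reference patches.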